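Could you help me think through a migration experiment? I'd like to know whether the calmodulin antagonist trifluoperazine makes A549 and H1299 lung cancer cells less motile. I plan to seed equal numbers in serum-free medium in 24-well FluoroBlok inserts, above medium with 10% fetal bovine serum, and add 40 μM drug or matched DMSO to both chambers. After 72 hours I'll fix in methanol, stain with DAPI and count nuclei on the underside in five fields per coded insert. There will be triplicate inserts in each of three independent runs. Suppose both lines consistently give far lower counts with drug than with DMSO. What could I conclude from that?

A nucleus on the underside records a cell that survived, crossed and stayed attached, or the descendant of one. Each component should therefore be checked against all of those steps.

Matched DMSO at a low percentage is unlikely to matter. Trifluoperazine fluoresces under ultraviolet light, but methanol and rinsing should remove most of it, and any residue would hardly conceal bright DAPI nuclei.

The drug's other actions are much more serious. As a cationic amphiphile, it accumulates in lysosomes and disturbs membranes, and calmodulin inhibition itself impairs growth and survival. Cancer lines commonly lose viability at roughly 10–20 μM over two to three days. The serum-free upper medium worsens this by removing both survival signals and the protein that would bind the drug. At 40 μM for 72 hours, most cells will probably die or detach.

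Division widens the gap. Control cells that cross early can double roughly two or three times, while treated survivors are likely to arrest. That alone could produce a severalfold difference with identical motility.

Far lower counts would therefore show only that fewer cells accumulated underneath, most likely through death and growth arrest. They would not establish reduced motility or a role for calmodulin. A better test would titrate roughly 1–10 μM over 12–18 hours, using only doses that preserve viability and attached cell number in parallel wells with the same media. Counting both membrane faces would give the fraction that crossed, and tracking living cells would confirm any slowing directly.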